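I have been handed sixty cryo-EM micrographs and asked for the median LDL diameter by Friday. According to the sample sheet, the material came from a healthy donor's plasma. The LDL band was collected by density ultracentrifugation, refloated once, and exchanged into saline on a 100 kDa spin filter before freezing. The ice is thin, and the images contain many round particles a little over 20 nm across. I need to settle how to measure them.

The usual approach is to measure every visible particle, and its flaw is that it undercounts LDL when leftover plasma protein obscures it. That happens with whole plasma retained on a 100 kDa filter, even after washing. My sample, however, was floated twice before it reached the filter, which left the bulk protein behind. The usual approach is therefore right here. I will fit circles to the particles, check a subset by hand, convert pixels to nanometres and report the median and spread as LDL diameters, with no further purification.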